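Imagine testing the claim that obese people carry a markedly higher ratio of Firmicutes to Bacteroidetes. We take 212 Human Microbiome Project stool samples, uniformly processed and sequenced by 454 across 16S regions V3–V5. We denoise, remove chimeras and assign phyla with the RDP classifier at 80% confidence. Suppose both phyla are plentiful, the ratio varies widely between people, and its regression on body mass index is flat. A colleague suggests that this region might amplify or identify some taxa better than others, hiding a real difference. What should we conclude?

My colleague is right that primers and classifiers treat taxa unequally, so I need to work out what that would do to a slope. If this protocol recovers Firmicutes half as efficiently as Bacteroidetes, every person's ratio is halved. On a log scale, that moves the intercept and leaves the relationship with body mass index intact. A twofold difference between lean and obese people would still be twofold.

To hide a marked difference, the bias would have to track body mass. The extra Firmicutes in obese people would need to belong mostly to lineages that V3–V5 misses, or their recovery would have to fall just enough to cancel the rise. I can imagine that for a particular genus, but these broad primers recover the dominant gut families of both phyla, and reads of several hundred bases are easily classified at phylum level. Both phyla are plentiful and the ratio varies widely, so I see no sign of a floor or ceiling either.

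I would also consider who was sampled. The project recruited healthy adults and largely excluded severe obesity, so I can say less about that extreme. A marked rise across lean, overweight and moderately obese people should still show, with the slope's confidence interval setting the limit on smaller effects.

I conclude that these data do not support a markedly higher ratio in obesity over the range sampled, and region bias is an unlikely explanation for the flat result. A small association, or differences among particular species, remains possible.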